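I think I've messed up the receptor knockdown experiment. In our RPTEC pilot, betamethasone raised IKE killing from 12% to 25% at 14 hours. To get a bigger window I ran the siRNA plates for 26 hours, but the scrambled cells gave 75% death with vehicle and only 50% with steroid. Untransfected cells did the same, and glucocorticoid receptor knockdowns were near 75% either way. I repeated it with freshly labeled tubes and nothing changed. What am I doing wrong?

Probably nothing. My best bet is that the death curves cross between 14 and 26 hours. Untransfected and scrambled cells agree, the result repeats, and the steroid effect disappears with receptor knockdown, which suggests the knockdown is working.

When cystine import is blocked in tubular cells, glucocorticoids can sensitize early and protect later, both through the receptor. They lower glutathione, favoring early death, but also raise ferritin and limit the ferrous iron that drives lipid peroxidation, which probably explains the protection. However, that may not hold in every line, and you are comparing separate experiments. The siRNA plates may also have been denser or had different medium, and the pilot's rise from 12% to 25% needs repeating if it was a single run.

I would run one time course under the siRNA plating conditions, with scrambled and knockdown cells, each given vehicle or betamethasone. Keep the IKE dose and steroid pretreatment fixed, and read at 10, 14, 18, 22, 26 and about 36 hours. Live imaging with SYTOX Green is easiest, but parallel plates will do. Include wells without IKE and wells with IKE plus 1 µM ferrostatin-1, and add a few seeded exactly as in the pilot. Count live cells as well as dead ones, since growth differences and detachment distort percentages. Check your medium for hydrocortisone too, because many RPTEC formulations contain enough to activate the receptor in your vehicle wells.

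Compare groups at each time, since area under the curve can hide a reversal. If the curves cross and knockdown removes both differences, both phases depend on the receptor, and the last time point will help distinguish lasting protection from delay. If only the pilot conditions give sensitization, look at density and medium. If neither does, protection is your better-supported result.

Confirm the outcome with a second siRNA and a receptor blot. If the reversal holds, measure glutathione, ferritin heavy chain and labile iron (FerroOrange) in both phases. Ferritin can rise while cells are still sensitized, so test its role by ferritin knockdown or iron repletion. For a bigger sensitization window, stay at 14 hours and titrate IKE to give about 25 to 35% death with vehicle.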